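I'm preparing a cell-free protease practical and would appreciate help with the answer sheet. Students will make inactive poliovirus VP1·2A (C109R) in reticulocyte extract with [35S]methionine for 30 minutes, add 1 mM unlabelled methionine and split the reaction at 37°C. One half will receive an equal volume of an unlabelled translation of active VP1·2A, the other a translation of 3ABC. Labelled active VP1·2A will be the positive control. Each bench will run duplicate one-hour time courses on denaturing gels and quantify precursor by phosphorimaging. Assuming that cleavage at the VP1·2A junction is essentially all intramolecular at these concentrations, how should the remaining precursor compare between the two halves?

Poliovirus 2A cuts the Tyr-Gly bond at its own N terminus. C109R removes its catalytic cysteine, so the labelled mutant can only be processed by another molecule, and the methionine chase keeps newly made protein effectively invisible. The 3C protease in 3ABC prefers Gln-Gly and does not cut this junction.

If cleavage is essentially all intramolecular, the two halves should look the same. Precursor will stay near 100% of its value just after mixing throughout the hour, with little or no labelled VP1 or 2A. Any slight nonspecific loss will be shared. The labelled active control will convert to VP1 and 2A.

A student might ask whether extract-made 2A is simply unable to cut other molecules. That would give the same flat lines, so the prediction is unchanged. It is also an unlikely explanation, since 2A translated in reticulocyte extract readily cleaves a separate protein, eIF4G. The answer sheet can read: "No appreciable loss of precursor in either half, because active 2A processes its own junction and does not rescue the mutant."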